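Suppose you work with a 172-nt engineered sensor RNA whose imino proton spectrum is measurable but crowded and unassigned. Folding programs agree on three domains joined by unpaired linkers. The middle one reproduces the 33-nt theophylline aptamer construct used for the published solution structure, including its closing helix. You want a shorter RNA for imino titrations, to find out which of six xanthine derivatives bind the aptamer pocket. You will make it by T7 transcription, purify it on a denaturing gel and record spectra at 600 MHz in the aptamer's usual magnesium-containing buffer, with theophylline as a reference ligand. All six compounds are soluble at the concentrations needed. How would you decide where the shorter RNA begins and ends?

The full sensor gives a crowded, unassigned spectrum, and the question is only which compounds bind the aptamer pocket. The middle domain reproduces the 33-nt structural construct, closing helix included, and is predicted to sit between unpaired linkers. The natural cut is therefore at the ends of that construct.

Cutting at domain boundaries works when the piece folds independently and contains the whole binding site. Folding programs alone could not guarantee that, since they handle tertiary contacts poorly. Here, however, the piece is the very RNA that binds theophylline on its own, and it will be used in its usual magnesium buffer. Nothing stated takes it outside the conditions it was designed for.

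The neighbouring domains might alter affinity in the complete sensor, but that concerns sensor performance rather than recognition by the pocket. Mapping boundaries against the full-length spectrum would require considerable assignment work and would be unlikely to move them. Keeping some linker as a margin would add opportunities for mispairing without adding any of the site.

Transcription is not a reason to move the ends either, because the standard construct already starts with guanosines suitable for T7. The polymerase can add an extra nucleotide at the far end, but a denaturing gel can resolve that at this length, and any remainder would lie away from the pocket. Hairpins can dimerise at NMR concentrations, although routine dilute heating and snap cooling before adding magnesium should limit that. The compounds are soluble, so precipitation is unlikely to produce false negatives.

I would transcribe exactly the 33-nt aptamer, beginning and ending at the outer pair of its closing helix, with no linker residues. My one check would be to run the theophylline titration first, looking for the new, slowly exchanging imino signals expected when the pocket becomes ordered. That spectrum then serves as the reference for all six derivatives. I am very confident that these boundaries will suit the purpose.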